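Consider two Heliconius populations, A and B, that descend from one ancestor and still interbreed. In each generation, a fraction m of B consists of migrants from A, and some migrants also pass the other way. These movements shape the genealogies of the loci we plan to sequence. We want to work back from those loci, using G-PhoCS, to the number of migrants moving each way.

Ordinarily one posterior supplies the answer, but that assumes another run would reproduce it. Sequences record history through mutations, at rate μ, so the program estimates M = m/μ and θ(B) = 4Nμ, where N is B's effective size. Multiplying cancels μ, giving Nm = M × θ(B) / 4. When this exceeds about 1, in Heliconius or simulated pairs, reruns disagree on magnitude and direction. Hence calculate it both ways in three independently seeded runs. For high values, unless the runs concur and matched simulations recover both one-way and symmetric migration correctly, conclude only that gene flow is high.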